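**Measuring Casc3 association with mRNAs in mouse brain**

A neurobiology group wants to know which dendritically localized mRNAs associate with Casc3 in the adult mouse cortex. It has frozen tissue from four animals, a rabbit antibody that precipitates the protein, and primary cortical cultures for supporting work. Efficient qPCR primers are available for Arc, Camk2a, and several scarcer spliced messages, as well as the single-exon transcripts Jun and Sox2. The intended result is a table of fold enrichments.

The choice of denominator governs this table. Single-exon transcripts seem natural blanks because splicing deposits the exon junction complex. In human cells, however, both Casc3 and eIF4A3 crosslink to this class above control levels. A reference that sits fourfold above background makes every enrichment about fourfold too small and can hide weak targets entirely. Background should therefore come from the same amplicon in a matched control immunoprecipitation (IP).

1. Prepare one lysate per animal. Reserve an input, then incubate equal portions with anti-Casc3 or the same mass of nonimmune rabbit IgG. Wash and extract them identically.
2. Measure every transcript in all three fractions. Treat Jun and Sox2 as a comparison class that may be weakly bound, and include reactions without reverse transcriptase, because their primers also amplify genomic DNA. Introns are no safer as blanks, since poorly spliced ones can be bound too.
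3. Compute percent input as 100 × f × 2^(Cq_input − Cq_IP). For 25 µL of input and 500 µL of lysate per IP, f is 0.05.
4. Divide each amplicon's Casc3 percent input by its IgG percent input. Present both recoveries, and perform statistics on log ratios across animals.
5. When IgG falls below the quantification limit, use that limit and mark the enrichment as a lower bound. Compare messages by percent input, because very small denominators give erratic ratios.
6. Test for antibody cross-reactivity, which IgG cannot reveal. Repeat the IP in cortical cultures with and without confirmed Casc3 depletion, normalizing each to its own input. Specific recovery should fall.
7. Describe any ratio of spliced to single-exon recovery as a preference for spliced RNA.

Human crosslinking does not establish the size of the bias in mouse cortex. Laboratories also differ, and some intronless RNAs appear negative in qualitative assays. Jun or Sox2 may thus be an acceptable negative, provided its recovery is near IgG and does not respond to depletion.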